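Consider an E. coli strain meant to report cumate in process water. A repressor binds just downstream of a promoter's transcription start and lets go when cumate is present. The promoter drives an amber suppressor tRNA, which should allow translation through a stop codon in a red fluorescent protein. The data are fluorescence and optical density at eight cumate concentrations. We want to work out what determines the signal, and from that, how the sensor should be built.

Fluorescence requires readthrough, and readthrough requires mature tRNA. Because transcription starts before the operator, every suppressor transcript begins with operator RNA. RNase P cannot be assumed to remove this extension, which can abolish activity at every dose.

The transcript should therefore cut itself. Build operator, hammerhead ribozyme, mature tRNA, processable trailer and terminator, in that order. Pair the ribozyme's 5′ arm with the tRNA's first several bases, placing cleavage immediately before nucleotide one.

Evidence is narrow, so compare constructs with and without ribozyme, induced and uninduced. A native leader remains untested.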